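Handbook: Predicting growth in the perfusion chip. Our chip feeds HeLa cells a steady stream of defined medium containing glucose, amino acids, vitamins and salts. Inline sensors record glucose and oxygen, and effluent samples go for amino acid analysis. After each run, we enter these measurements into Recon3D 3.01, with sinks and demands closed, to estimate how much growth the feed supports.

These data come from inlet and outlet differences in a lipid-free feed, so the model must build its own phospholipids. It cannot, because their generic acyl groups have no synthesis route.

1. Keep the triglyceride sink closed, because it hides the gap by supplying nonexistent nutrients.
2. Connect real fatty acids by adding cytosolic stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, assuming equal shares.
3. Make Rtotal-CoA interconvertible with Rtotal2-CoA and Rtotal3-CoA, which also lack sources.
4. Confirm each donor is producible before testing growth, since one blocked donor, such as linoleoyl-CoA, stops the pool.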